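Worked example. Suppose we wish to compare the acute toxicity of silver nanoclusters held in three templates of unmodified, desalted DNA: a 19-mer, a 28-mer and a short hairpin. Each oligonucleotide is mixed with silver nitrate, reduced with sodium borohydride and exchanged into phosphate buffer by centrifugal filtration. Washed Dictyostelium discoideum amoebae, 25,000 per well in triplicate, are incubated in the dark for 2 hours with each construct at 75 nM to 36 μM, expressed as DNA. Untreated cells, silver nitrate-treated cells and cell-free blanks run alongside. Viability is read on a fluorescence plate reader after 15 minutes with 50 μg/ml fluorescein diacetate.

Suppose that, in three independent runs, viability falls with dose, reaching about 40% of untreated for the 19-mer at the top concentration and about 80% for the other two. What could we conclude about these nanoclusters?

The first question is whether the lost signal reflects injury. Fluorescein diacetate reports esterase activity, and silver clusters can both emit and absorb near fluorescein's wavelengths. Cell-free blanks correct for emission but not absorption. Producing a 60% loss optically would take an absorbance of roughly 0.4 in both the excitation and emission bands through the well, which would require a strongly coloured preparation. Absorption is unlikely to explain the whole 19-mer effect, although it could contribute to a 20% loss. Adding a fixed amount of fluorescein to the blanks would measure it.

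The templates themselves might also be harmful, since no DNA-only wells are included. However, short unmodified oligonucleotides are unlikely to kill, within two hours, amoebae that routinely digest bacteria and their DNA. Centrifugal filtration also removes most small synthesis residues, borohydride products and unbound silver. Neither the DNA nor these leftovers is a likely source of a 60% loss.

Finally, equal DNA concentrations need not deliver equal silver. Templates differ in how much they bind and how readily they release it, and a severalfold difference could account for the ranking. That would explain why one construct is more toxic without making the comparison wrong, but it limits any claim about toxicity per silver atom. The silver nitrate wells show sensitivity to ionic silver without establishing how the constructs act.

The reasonable conclusion is that these preparations reduce apparent viability in a dose-dependent, template-dependent way, with the 19-mer construct the most acutely toxic per mole of DNA. It reaches half of the untreated signal somewhat below 36 μM. The other two have at most mild effects, do not reach that point within the tested range, and cannot be ranked against each other. This applies to two hours of exposure in the dark in Dictyostelium.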